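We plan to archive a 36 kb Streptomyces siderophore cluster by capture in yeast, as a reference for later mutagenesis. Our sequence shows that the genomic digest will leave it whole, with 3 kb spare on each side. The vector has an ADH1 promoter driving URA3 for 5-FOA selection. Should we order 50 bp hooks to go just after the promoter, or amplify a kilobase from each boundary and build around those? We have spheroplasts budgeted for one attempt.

The usual fear is that the digest will break the cluster, but your sequence rules that out.

What separates your options is that the first lets the selection scheme dictate the size of the targeting sequences. Whenever a working part is shrunk to fit inside a control device, it may lose the efficiency that the whole procedure depends on. It pays to ask whether it has to be in there at all.

Only about 130 bp fits between this promoter and URA3. Hooks that small do capture some clusters, but can miss others repeatedly, probably through weak recombination. You could spend your only attempt and have nothing to archive. Yet dropping URA3 to make room would leave you with mostly empty vector.

Take the second route, and keep the counter-selection by placing one 1 kb arm before the promoter and the other after URA3. Both should come from within the restriction fragment and retain their genomic order and orientation. Between promoter and gene, leave only a short linker with a site, such as PmeI, that occurs nowhere else in the construct. Linearize there. End joining then restores a lethal cassette, while capture replaces it, even though the arms aren't at the tips. Support for this layout is limited, but it costs only a few PCRs. Transform with 0.1–0.2 µg vector and 2–4 µg digested DNA, select for the backbone marker with 1 mg/ml 5-FOA, and test for both ends and the middle before archiving anything.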